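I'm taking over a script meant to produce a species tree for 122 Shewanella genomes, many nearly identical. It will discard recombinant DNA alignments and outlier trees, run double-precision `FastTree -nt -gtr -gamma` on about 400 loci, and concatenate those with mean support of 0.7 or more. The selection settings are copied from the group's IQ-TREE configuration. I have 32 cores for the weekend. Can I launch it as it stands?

With such similar genomes the obvious concern is rounding of tiny branch lengths, but the double-precision build covers that. The copied settings bother me more. A cutoff is really a calibration of one particular instrument, and on an instrument that reads high it will wave through things it was meant to stop.

FastTree does read high. Its SH-like supports average far above IQ-TREE's SH-aLRT supports, probably from poorer model fit, and perhaps also from how it handles identical sequences. I might lose only a few dozen loci where IQ-TREE would reject around 200, and then describe the tree as built from strongly supported genes.

So I won't launch yet, as that cutoff would leave the selection step doing almost nothing. I'll switch the call to `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, keep zeros in the means, and divide by 100 before applying 0.7. Only if that won't fit the weekend will I try the untested fallback: score about 50 representative loci both ways, pick the FastTree cutoff that best reproduces IQ-TREE's choices, and confirm it on fresh loci before using it.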